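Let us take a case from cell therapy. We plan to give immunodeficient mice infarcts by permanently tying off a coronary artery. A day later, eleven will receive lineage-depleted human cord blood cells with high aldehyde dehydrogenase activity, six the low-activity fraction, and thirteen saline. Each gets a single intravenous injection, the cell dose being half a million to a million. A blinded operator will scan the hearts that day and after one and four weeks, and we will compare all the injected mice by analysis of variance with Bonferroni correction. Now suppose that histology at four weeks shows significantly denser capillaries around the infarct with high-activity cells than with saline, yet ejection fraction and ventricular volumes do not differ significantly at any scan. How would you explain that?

Let's follow an injected cell. It waits in a syringe, enters a vein and meets the lung capillaries within seconds. Many of its companions lodge there or end up in the liver and spleen. If it reaches the heart, it finds muscle that has lacked blood for a day, and most of the myocytes in that territory are already dead. It can settle at the border and release signals that encourage host vessels to grow, and those vessels can persist after it has gone. It cannot replace the lost muscle or reopen the artery.

Could pooling different infarct sizes be hiding a functional benefit? Ligation is variable, and mice with small infarcts have little room to improve. With eleven against thirteen animals and a Bonferroni correction, we could miss a few points of ejection fraction. To hide a large benefit, though, we would need marked imbalance or many barely injured mice. Our first scan shows whether that happened, and we can use it as a covariate. With similar starting values and no later separation in either ejection fraction or volumes, a large concealed rescue is unlikely.

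So we can take both findings as they stand. The high-activity cells most likely produced a local, paracrine increase in vascularity that was too small or too late to measurably change pumping or remodelling within four weeks. Those outcomes depend mainly on how much muscle died, which was largely settled before injection. We would report increased capillary density without detectable functional improvement, leaving room for a small or later benefit.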